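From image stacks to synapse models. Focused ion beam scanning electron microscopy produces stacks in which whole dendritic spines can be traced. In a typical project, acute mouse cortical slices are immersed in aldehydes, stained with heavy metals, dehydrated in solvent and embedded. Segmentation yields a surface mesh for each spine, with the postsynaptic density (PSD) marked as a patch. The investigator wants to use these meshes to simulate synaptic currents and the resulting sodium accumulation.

A mesh records the embedded specimen, however fine the voxels. Immersion fixation and conventional dehydration can leave heads with little over half the volume seen after high-pressure freezing, although PSD size is preserved. A given ion influx then produces nearly twice the proper concentration change. Magnifying the complete mesh introduces another error, raising PSD areas and their derived conductances by about half. Measuring shrinkage of the whole block cannot resolve this, because each structure requires its own calibration.

First, divide tissue from each animal between the chemical protocol and high-pressure freezing followed by freeze-substitution. Freeze within minutes of dissection, and keep cortical layer, resin and imaging orientation alike.

Second, draw approximately 300 random profiles from each condition. Accept heads that bear a PSD, face a vesicle-filled bouton and lack mitochondria. Trace their cross-sectional areas and curved PSD lengths.

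Third, find the multiplier k for fixed head areas that gives the lowest χ² against the frozen distribution. For isotropic shrinkage, head lengths scale by √k, surfaces by k and volumes by k^1.5. Evaluate the PSD lengths on their own.

Fourth, resize the heads. Pending calibration, reasonable starting values for similar slices are 1.22 for length, 1.49 for surface and 1.81 for volume, with 1 for PSDs. Because resizing a mesh stretches its patches, restore each PSD to its measured area afterwards. Exclude necks from the enlargement, as freezing may yield thinner ones.

Finally, confirm that the distributions coincide throughout their range; a mismatch means that one head factor is insufficient. Compare animals, and simulate both original and adjusted meshes.

The starting values have a narrow basis in two-dimensional profiles of young mouse cortex, and not every laboratory finds the effect. Perfusion-fixed adult tissue may need no head correction, so verify the factors for each protocol, including its staining. Frozen slices are themselves approximate, since slicing can cause swelling.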